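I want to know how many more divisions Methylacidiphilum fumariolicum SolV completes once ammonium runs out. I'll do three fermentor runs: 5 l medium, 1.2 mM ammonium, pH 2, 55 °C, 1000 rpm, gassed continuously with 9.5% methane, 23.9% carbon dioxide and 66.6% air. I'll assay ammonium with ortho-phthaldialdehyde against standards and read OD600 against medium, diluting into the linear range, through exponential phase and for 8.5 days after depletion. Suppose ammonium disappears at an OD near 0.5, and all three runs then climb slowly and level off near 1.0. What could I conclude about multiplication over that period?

OD600 measures light scattering, which tracks cell number only while cell size and contents stay similar. Here nitrogen runs out while methane and carbon dioxide remain plentiful, so protein synthesis is restricted but carbon assimilation can continue. SolV stores surplus carbon as glycogen, making each cell heavier and more strongly scattering.

Could that account for the whole rise? Storage can plausibly add roughly 50 to 100% to a cell's mass, which is comparable to the twofold OD change. Nitrogen fixation is unlikely to sustain growth under this aeration because it needs very low oxygen. Some cells might still finish a division using internal nitrogen, so unchanged numbers of heavier cells, one further division, or a mixture could all give this curve. Replication and dilution cannot distinguish them.

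Cells need to be counted by chamber or flow cytometry from depletion to the plateau, ideally alongside dry weight and glycogen. The OD readings alone show that turbidity doubled, but they cannot give the number of divisions, which could be zero.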